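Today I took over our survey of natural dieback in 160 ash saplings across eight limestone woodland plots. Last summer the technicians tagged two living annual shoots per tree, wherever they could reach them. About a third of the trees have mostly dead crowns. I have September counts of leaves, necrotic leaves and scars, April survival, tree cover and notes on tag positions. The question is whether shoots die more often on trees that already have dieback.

The natural first move is to compare mortality between crown classes using every tag. But on the worst trees, reachable living shoots will often be vigorous collar sprouts, which can suffer far less necrosis and death than ordinary shoots. If half the tags in that class are on sprouts that all survive, its apparent mortality halves.

I will therefore plot both outcomes against leaf count and origin within plots, and set apart shoots with more than 20 leaves. The pattern rests on few observations, so my graphs must support that boundary. Shoots killed by girdling below the annual growth become missing values.

For ordinary shoots, I will fit linked binomial logit models with tree and plot random effects, as I have only one year. Necrosis depends on crown status and cover, and mortality on those plus necrosis probability and defoliation. Then I will refit with the vigorous shoots included to see how much they change the answer. My conclusion will rest on the ordinary shoots, with sprouts reported separately.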